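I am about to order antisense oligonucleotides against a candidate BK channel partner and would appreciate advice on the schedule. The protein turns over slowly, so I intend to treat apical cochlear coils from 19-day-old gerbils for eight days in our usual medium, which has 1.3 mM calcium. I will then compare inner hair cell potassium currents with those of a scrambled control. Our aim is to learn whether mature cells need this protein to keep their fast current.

Mature inner hair cells keep their fast BK current only while something, normally resting transducer current, provides a sustained depolarising drive. Your 1.3 mM calcium closes most resting transducer channels. The cells should be recordable on day 8, but both groups will have lost BK by about day 5 and regained roughly 100 pA of the immature inward rectifier, I_K1. Even an essential protein could then appear dispensable.

Change the medium first. Add roughly 2.2 mM HEDTA to bring free calcium to about 40 µM, as in endolymph, and check the concentration. This preserves more BK than depolarising with 40 mM potassium does.

The supporting evidence is thin, so run a pilot comparing day 8 scrambled controls with acute tissue. Read BK near −25 mV, 0.7–1 ms after stepping from −84 mV, because late current includes a large delayed rectifier. Check for I_K1 using negative steps from −64 mV.

If enough BK remains, compare knockdown with equally aged controls. Check transduction too, since disrupting it would reduce BK indirectly.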